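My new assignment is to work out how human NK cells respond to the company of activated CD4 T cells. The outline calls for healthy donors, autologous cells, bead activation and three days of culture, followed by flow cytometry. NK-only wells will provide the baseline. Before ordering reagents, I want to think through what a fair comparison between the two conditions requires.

I need to be looking at the whole NK population on both sides. My reflex would be to gate out CD3 and CD4, but that fails here. Roughly one in twenty to two in five NK cells come out of such cultures CD3-positive, and plenty are CD4-dim. I would lose them from the mixed wells while losing almost nothing from the baseline.

Transfer during contact is the likeliest explanation for the CD3, though vesicles or debris could also supply it, and the CD4 is unexplained. I therefore won't read either marker as a record of contact.

What I need is an identity assigned before mixing. I'll check NK purity so that I am not dyeing T cells too, label with 5 µM CFSE for 10 minutes at room temperature, and wash. I can't predict whether this will raise or lower any activation readout, but it does tell the cell types apart.

Events as CD4-bright as T cells will go aside as suspected doublets or contaminants. Every other live, CFSE-positive singlet will count, whatever its CD3 signal, in all wells.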